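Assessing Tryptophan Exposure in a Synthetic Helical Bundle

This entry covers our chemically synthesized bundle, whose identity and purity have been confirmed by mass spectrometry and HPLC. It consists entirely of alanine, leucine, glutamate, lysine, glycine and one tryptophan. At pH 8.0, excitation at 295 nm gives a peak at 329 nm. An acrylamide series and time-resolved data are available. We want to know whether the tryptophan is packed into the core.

Ordinary tryptophan analysis applies here. Near pH 8, some protein tyrosines ionize, absorb at 295 nm and add emission at 340-345 nm, which would call for a tryptophan-free control. This bundle contains no tyrosine, so neither that variant nor an analogue label is needed.

1. Subtract the buffer spectrum and apply the instrument correction. These remove the water Raman band and the detector's wavelength bias, either of which can displace a maximum.
2. Read the corrected peak. Tryptophan in water emits near 350 nm, so a maximum at 329 nm indicates a sheltered, relatively nonpolar environment.
3. Correct the acrylamide series for dilution and absorption, because acrylamide absorbs some of the exciting light. At modest absorbance in a standard 1 cm cell, multiply each intensity by 10^((Aex + Aem)/2), using the absorbances at the excitation and emission wavelengths.
4. Fit the initial linear region to F₀/F = 1 + K[Q], where [Q] is the acrylamide concentration. Use the low concentrations because static quenching can bend the plot upward at higher ones.
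5. Divide K by the unquenched lifetime to obtain the quenching rate constant. This matters because a longer-lived emitter is quenched more even at equal accessibility.
6. Compare that constant with the value for N-acetyltryptophanamide in the same buffer, which represents full exposure. A value several times smaller supports burial.
7. Fit the anisotropy decay to r(t) = r₀exp(−t/θ) to assess packing. A correlation time matching the bundle's tumbling indicates a fixed side chain, whereas one near 1 ns suggests local motion. Small bundles tumble quickly, so check that these times can be distinguished.
8. Report the residue as buried if the blue peak and slow quenching agree. Give mobility as supporting evidence, since it does not measure exposure directly.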